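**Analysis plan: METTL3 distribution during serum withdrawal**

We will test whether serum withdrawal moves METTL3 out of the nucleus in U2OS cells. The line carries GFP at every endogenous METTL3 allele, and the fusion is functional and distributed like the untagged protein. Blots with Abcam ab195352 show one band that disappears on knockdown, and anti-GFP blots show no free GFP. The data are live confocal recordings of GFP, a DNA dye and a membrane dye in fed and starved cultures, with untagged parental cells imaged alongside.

The natural first choice is a per-cell ratio of nuclear to cytoplasmic fluorescence, which requires that both pools be detected comparably. That requirement fails when fixed cells are stained with ab195352, because the antibody largely misses cytoplasmic METTL3 in immunofluorescence. Here the image signal comes directly from GFP. The antibody was used only for western blotting, for which it is suitable. We will therefore apply the ordinary analysis to the existing recordings.

Nuclei will be segmented from the DNA dye and cell outlines from the membrane dye, with cytoplasm defined as the area between them. Background for each compartment will come from parental cells in the matching medium, imaged at identical settings. Each cell's ratio will be (nuclear mean − nuclear background) / (cytoplasmic mean − cytoplasmic background).

We will exclude mitotic and saturated cells, summarize by independent culture, and compare fed with starved cultures at matched times. Both compartment intensities will accompany the ratio. Nuclear loss together with cytoplasmic gain will be read as redistribution.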